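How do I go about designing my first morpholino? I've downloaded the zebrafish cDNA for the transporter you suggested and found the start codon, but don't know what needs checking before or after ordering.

Start with a 25-base translation blocker covering the start codon or the nearby 5′ UTR. Check ZFIN for a validated one first. Otherwise, Gene Tools will design it free from your UTR and first 25 coding bases.

Before ordering:

- Confirm the start codon, isoforms and any duplicate gene in Ensembl.
- Map the site onto the genome, since cDNA hides introns. Even a translation blocker can sometimes cause intron retention if it spans an exon junction, or exon skipping if it binds within an internal exon.
- Sequence the site in your own fish, since polymorphisms weaken binding.
- Aim for 40 to 60% GC, little self-complementarity and no runs of four Gs.
- Check that the oligo is the reverse complement of the target, and BLAST it for unintended hits.

Order a standard control and a second, non-overlapping oligo too. A splice blocker is useful if you lack an antibody, because RT-PCR shows its effect, though it spares maternal mRNA.

Dissolve at 1 mM in sterile water without DEPC and store tightly sealed at room temperature. Inject about 1 nl into the yolk at the one-cell stage, trying 1, 2 and 4 ng in about fifty embryos each, and use the lowest effective dose. Score within three days, before knockdown fades.

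Confirm knockdown by antibody or a GFP reporter, and test specificity by rescue with mRNA lacking the target site, ideally also comparing with a mutant. For a junction or internal exon target, add RT-PCR from the flanking exons, looking for longer or shorter products, or less normal product, than in controls. Cloudy heads often mean p53-mediated toxicity, so lower the dose if you see them.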